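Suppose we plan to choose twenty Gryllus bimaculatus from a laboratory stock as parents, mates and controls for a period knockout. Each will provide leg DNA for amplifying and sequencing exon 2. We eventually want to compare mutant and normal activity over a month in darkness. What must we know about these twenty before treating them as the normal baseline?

Let n be the number of amplifiable copies. One nominally wild-type colony carries a period null deletion, so n could be 2, 1 or 0. Zero resembles PCR failure, while 1 should sequence like 2.

Template quantity, however, scales with n. In replicate qPCR, define ΔCt as exon 2 Ct minus a single-copy autosomal reference's Ct. Subtracting a verified two-copy animal's ΔCt gives ΔΔCt. Assuming doubling each cycle, n/2 = 2^(−ΔΔCt), predicting 1, 0.5 or 0.

Real accuracy here is unestablished, so validate locally. Wherever sequence or parentage leaves n open, measure it and keep animals with ratios near 1.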